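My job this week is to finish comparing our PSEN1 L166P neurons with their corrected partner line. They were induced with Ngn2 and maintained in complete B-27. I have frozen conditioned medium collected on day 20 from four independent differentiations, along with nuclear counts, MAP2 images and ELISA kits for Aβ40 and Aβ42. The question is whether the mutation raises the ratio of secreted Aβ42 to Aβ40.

Do these cultures need repeating in a different medium? That would be a concern if I were comparing respiration, because antioxidant-rich feeding can disguise reduced spare capacity in presenilin mutants. For that purpose I would use B-27 minus antioxidants from day 5, allowing until day 20 with Ngn2 alone or day 12 with miR-9/9* and miR-124. Reports of that effect are inconsistent, so I would verify it against complete medium.

But my endpoint is secreted amyloid. The ratio reflects how γ-secretase cuts its substrate, and complete medium is suitable for measuring it. The samples I have will do.

I'll thaw them on ice and run both ELISAs in duplicate, with standards and an unconditioned-medium blank. Once I know the readings fall within range, I'll divide Aβ42 by Aβ40 for each sample and compare genotypes, using the differentiation as the replicate. The nuclear counts will let me normalize the individual peptides, and the MAP2 images will show whether the cultures were comparable. I can start tomorrow.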